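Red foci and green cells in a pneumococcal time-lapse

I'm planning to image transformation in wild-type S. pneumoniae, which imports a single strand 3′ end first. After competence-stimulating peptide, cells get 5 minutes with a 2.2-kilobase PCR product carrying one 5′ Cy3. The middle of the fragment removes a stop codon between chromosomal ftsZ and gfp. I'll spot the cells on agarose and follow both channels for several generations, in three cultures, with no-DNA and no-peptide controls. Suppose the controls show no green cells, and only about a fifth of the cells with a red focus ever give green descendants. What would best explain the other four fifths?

A red focus shows that a cell has captured DNA, which can glow just as well outside the membrane. Green descendants require much more. Bound DNA is nicked, one strand is degraded, and the other enters from a 3′ end. Cuts in a fragment this short can exclude the marker or leave too little flanking homology. The imported strand must then recombine, and wild-type Hex mismatch repair can erase the change, very efficiently for some base substitutions.

Could the bulky Cy3 be blocking import? It sits on only one strand, at the end that would enter last, about 1.1 kilobases behind the marker. Even if it stuck at the pore, the marker and its flanking homology would already be inside, so the dye is an unlikely cause.

The other four fifths are best explained by the ordinary losses between binding and inheritance. These cells captured DNA but failed to import the marker, failed to integrate it, or removed it by mismatch repair.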